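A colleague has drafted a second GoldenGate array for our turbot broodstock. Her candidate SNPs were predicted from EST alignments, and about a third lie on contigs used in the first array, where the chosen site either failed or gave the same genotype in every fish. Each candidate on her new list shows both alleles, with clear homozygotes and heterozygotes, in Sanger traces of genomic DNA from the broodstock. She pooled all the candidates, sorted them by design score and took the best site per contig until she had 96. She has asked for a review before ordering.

The genomic Sanger traces settle the main question, because they show that every candidate varies in the very fish she will genotype. Her ranking is sound.

Earlier results on a contig matter when the transcript alignment is the only evidence for a new site. In that case, a working assay that finds no variation casts doubt on neighbouring predictions, since the same erroneous reads or rare haplotype may support them all. Such contigs can be expected to give roughly a third fewer markers per assay and should go last, while contigs with a failed assay do about as well as untried ones. Here, each site has been confirmed independently of the ESTs. Whatever misled the first prediction cannot undo that observation, and demoting these contigs would only displace good markers.

The remaining risk is mostly whether the assays will work, which is what the design score addresses. She can proceed in the usual way.

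1. Confirm that no selected contig looked paralogous on the first array, as observed heterozygosity above about 0.9 would suggest.
2. Check the traces for introns or additional variants under the proposed oligos. Where an earlier assay failed, avoid its oligo sites.
3. Keep the ranking by design score, with one site per contig, and replace any rejected candidate with the next on the list.
4. Order the 96 assays and include some of the sequenced fish as genotype controls.
5. After the run, calculate the fraction of assays that worked and the fraction of working assays that were polymorphic, each with a binomial confidence interval. Their product is the usable yield.

The second fraction should be close to one, so she can budget mainly for technical failures. Once the routine checks are done, the order can go ahead.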